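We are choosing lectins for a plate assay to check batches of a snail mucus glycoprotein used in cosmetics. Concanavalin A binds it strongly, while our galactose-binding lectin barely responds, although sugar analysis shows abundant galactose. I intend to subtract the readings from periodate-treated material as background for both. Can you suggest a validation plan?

Do not subtract those wells, since oxidation could lower concanavalin A binding while raising the other signal. Galactose substituted at position 3 resists periodate and may become accessible when outer sugars are damaged. Weak binding despite abundant galactose is your warning, although a gain is uncertain for this material.

Run each lectin against native, mock-treated and progressively oxidized samples. If a signal grows, reduce remaining aldehydes and confirm that competing sugar suppresses it in those same samples. Use sugar competition to judge background, and label the oxidized material as partially modified.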